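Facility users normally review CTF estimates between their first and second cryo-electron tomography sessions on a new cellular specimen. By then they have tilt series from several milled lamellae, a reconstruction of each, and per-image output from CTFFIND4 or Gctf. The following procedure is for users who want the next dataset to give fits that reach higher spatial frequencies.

Most people increase the dose per image, which improves confidence in the fit while leaving its reach about the same. For untilted lamella images at roughly 1–9 e⁻/Å², reach is tied to thickness, probably through the range of defocus within the specimen.

1. Use the view at zero tilt to each lamella's plane, so that all series are comparable.
2. Tabulate fitted resolution apart from score, so that greater confidence cannot pass for finer detail.
3. Plot that resolution against local thickness measured in the reconstructions, because nominal milling settings miss local variation.
4. Read off the thickness you need, then mill to it or choose thinner sites. This is the change most likely to help. For averaging, 180 nm is a provisional upper limit.
5. Remeasure thickness and fits afterwards, since a correlation guarantees no gain. Match thickness before comparing doses, or the two will be confounded.

Do not extend this guidance on dose to high tilts, thin purified specimens or exposures under 1 e⁻/Å² without checking.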